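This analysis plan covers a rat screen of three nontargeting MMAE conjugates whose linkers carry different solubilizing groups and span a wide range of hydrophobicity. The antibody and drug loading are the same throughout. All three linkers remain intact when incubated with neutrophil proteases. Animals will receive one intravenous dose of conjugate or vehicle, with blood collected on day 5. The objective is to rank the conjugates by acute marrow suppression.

Four weekly doses with a readout on days 22 to 29 are warranted when similarly hydrophobic linkers differ in cleavage by neutrophil proteases, because that injury seems to accumulate. These linkers all resist cleavage. They differ in hydrophobicity, whose effect appears within days, so the single-dose screen will proceed.

We will express day 5 reticulocyte and neutrophil counts as percentages of the vehicle mean, with confidence intervals. Conjugates will be ranked by reticulocyte loss and compared by one-way analysis of variance with Tukey's test. Loss will also be plotted against hydrophobicity.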